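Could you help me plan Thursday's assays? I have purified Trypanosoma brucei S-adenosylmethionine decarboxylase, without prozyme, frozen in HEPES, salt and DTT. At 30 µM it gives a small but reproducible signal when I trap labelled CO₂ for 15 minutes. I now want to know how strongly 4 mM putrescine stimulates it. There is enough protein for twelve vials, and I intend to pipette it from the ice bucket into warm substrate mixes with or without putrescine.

Change the order of addition, and give the enzyme two hours with putrescine before it meets substrate. Activation appears to develop slowly even at millimolar concentrations, so your schedule risks measuring partly activated enzyme and understating the stimulation.

1. Split the enzyme in substrate-free assay buffer. Add 4 mM putrescine to one half and an equal volume of buffer to the other.
2. Cap both and hold them at 37°C for two hours. This reportedly gives full activation without changing basal activity.
3. Start with a small volume of warm labelled substrate, keeping putrescine at 4 mM in the treated vials.
4. Seal at once with the trap fitted, and quench with acid while product formation is linear.
5. Subtract enzyme-free blanks, then divide the putrescine rate by the control rate.

For the enzyme alone, expect something like a 20-fold gain in kcat/Km, although a ratio at one substrate concentration may differ.

Two hours is not a proven minimum. Reserve some protein for pairs at zero and three hours, to check that stimulation has levelled off and the control has held steady.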